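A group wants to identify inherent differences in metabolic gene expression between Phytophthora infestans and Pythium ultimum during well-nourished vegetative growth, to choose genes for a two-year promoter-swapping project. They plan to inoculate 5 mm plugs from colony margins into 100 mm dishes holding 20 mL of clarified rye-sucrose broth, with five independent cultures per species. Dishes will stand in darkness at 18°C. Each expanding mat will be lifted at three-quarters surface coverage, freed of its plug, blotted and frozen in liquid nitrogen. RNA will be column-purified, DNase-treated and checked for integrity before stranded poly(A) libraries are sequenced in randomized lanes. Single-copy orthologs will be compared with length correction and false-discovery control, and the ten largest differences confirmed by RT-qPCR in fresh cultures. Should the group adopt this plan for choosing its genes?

Harvesting at equal coverage makes the cultures look comparable, but I want to know whether the two organisms will be experiencing the same medium at that moment.

Some concerns fall away quickly. Both species grow at 18°C, so it is a defensible common temperature. Removing the plug limits carryover of old tissue. Single-copy orthologs and length correction deal with the main difficulties of comparing counts across genomes, at least for large differences.

The growth history is harder to dismiss. Pythium ultimum should reach three-quarters coverage in roughly two or three days, whereas Phytophthora infestans may need roughly a week or more. The mats can also differ in density and in which nutrients they consume first. Each sits in only 20 mL of unstirred broth, a layer roughly 3 mm deep. Sucrose may remain plentiful, but the smaller pools of amino acids and other nutrients from rye could be drawn down unequally, and pH could drift. An expanding margin does not show that the interior, which supplies much of the RNA, is well fed. The older Phytophthora mat may even have begun sporulating.

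Metabolic genes respond strongly to exactly these conditions. A transporter or catabolic enzyme could appear inherently higher in one species simply because that culture had exhausted a preferred nutrient. RT-qPCR on fresh cultures grown the same way would reproduce the difference and seem to confirm it. The group could then spend two years swapping promoters that behave alike in the same environment.

I would not adopt the plan unchanged. I am fairly confident that unequal nutrition is a serious risk, although I cannot predict its size. I would make two changes: harvest younger, nonsporulating mats from regularly renewed broth, with the last renewal a fixed number of hours before freezing, and assay the harvest medium for sugars, amino nitrogen and pH to confirm that it remains close to fresh broth for both species. Genes should be chosen from those cultures.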